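A child who calls a steeply falling tone "up" might be written off as unable to hear pitch movement. But listeners also answer by how high a sound is overall, and steep falls can begin very high. Height is being counted as direction.

A fly gut stem cell with a crinkled outline might be taken to show a lasting genetic defect. However, the protein added to keep it alive can enlarge it, nobody knows why, and larger cells are more crinkled anyway. Both measures mix the property of interest with a bystander.

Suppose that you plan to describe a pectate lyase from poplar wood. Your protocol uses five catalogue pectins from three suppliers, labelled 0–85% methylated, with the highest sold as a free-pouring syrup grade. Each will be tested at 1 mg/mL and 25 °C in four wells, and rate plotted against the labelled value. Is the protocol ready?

The samples being ranked may differ in a bystander trait here as well, since a pectin that pours freely may have short chains.

| Case | Readout | Intended property | Bystander |
|---|---|---|---|
| Hearing | "Up" answers | Direction | Pitch height |
| Fly gut | Outline | Genetic defect | Cell area |
| Lyase | Rate | Methylation preference | Chain length |

The analogy can't give the direction of error. That comes from bacterial lyases, which often run faster on shorter pectins. If the poplar enzyme does too, it could be wrongly described as preferring high methylation.

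Revise the protocol, because size can predict rate more strongly than methylation. Tones can be synthesised to match, but purchased pectins, like cells, must be measured and then matched. Determine size by size-exclusion chromatography and check the methylation labels. Compare similar sizes only, or enlarge the panel to about fifteen and model both variables.

Finally, methylation often shifts Km more than Vmax, so the preference at 1 mg/mL may not hold elsewhere. Fit curves over 0.01–2 mg/mL for three long, matched pectins near 0, 55 and 80% methylation.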